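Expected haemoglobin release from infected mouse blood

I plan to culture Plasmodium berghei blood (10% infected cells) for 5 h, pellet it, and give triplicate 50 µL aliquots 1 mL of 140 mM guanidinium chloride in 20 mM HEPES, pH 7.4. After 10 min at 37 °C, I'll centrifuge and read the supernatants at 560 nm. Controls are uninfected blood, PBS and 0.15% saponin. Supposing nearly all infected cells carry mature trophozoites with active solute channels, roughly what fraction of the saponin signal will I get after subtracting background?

Let's start with what each tube measures. Saponin releases haemoglobin from all the red cells. Guanidinium enters infected cells rapidly through their induced channels, chloride and water follow, and those cells burst. At 140 mM, the solution is roughly isotonic and far from denaturing, so uninfected cells should mostly survive.

Now suppose we get a misleadingly low number with perfect controls. Working backwards, we might suspect the ten-minute incubation, since neither saponin nor PBS tells us whether channel-dependent lysis has finished. To lose half our signal, we would need a lysis half-time of about ten minutes. With a small, highly permeant cation, active channels and 37 °C, we expect roughly a few minutes or less, so any shortfall should be modest.

The controls also cannot tell us how much haemoglobin each infected cell holds. Trophozoites have digested some, and P. berghei favours reticulocytes, so infected cells may contribute somewhat less than their numerical share. That trims the estimate without changing its scale.

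We should therefore expect about a tenth of the background-subtracted saponin signal, probably a little under, at roughly 6 to 10%. That would represent near-complete lysis of the infected cells.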